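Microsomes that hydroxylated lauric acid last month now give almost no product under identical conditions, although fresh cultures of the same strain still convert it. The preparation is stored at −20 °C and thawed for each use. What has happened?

The microsomes have almost certainly lost activity through storage at −20 °C and repeated thawing. Under those conditions the P450 tends to convert to its inactive P420 form, and its reductase can be denatured or clipped from the membrane by proteases. Conversion by fresh cultures shows that the strain and construct are fine. The damage is effectively irreversible, so plan on a new preparation.

The one other cause worth checking is degraded NADPH or a failed regenerating system, because living cells supply their own cofactor and would hide that problem. Run the old microsomes once with 1 mM NADPH made that day, ideally from an unopened vial. A 0.1 mM dilution should read about 0.62 at 340 nm in a 1 cm cuvette. If activity returns, replace the cofactor reagents.

If you need to know which protein failed, a reduced CO difference spectrum with a peak at 420 nm and little at 450 nm indicates damaged P450, while weak NADPH-dependent cytochrome c reduction indicates damaged reductase. The remedy is the same either way.

For the next batch, keep everything at 0 to 4 °C and add protease inhibitors, including fresh 1 mM PMSF, at lysis. Resuspend the pellet gently in 50 mM Tris-HCl at pH 7.5 with 1 mM EDTA and 20% glycerol, aiming for 10 to 20 mg/mL protein. Snap-freeze single-use aliquots of 50 to 100 µL and store them at −80 °C, where they usually keep for many months. Thaw each on ice and discard what is left. Without a −80 °C freezer, use liquid nitrogen storage or assay within a day or two of preparation. Frost-free freezers are particularly damaging because they warm up periodically.

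Measure lauric acid hydroxylation on the day you make the batch and again on one frozen aliquot, so that you have a benchmark for later losses. If even fresh microsomes fail with fresh NADPH, remake the assay buffer and lauric acid working solution.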